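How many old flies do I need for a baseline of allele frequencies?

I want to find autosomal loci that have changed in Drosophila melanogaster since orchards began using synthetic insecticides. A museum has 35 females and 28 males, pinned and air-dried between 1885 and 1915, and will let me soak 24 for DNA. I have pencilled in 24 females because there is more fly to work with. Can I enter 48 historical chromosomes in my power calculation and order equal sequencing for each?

Entering 48 would probably overstate your power, because you have picked the flies most likely to give weak libraries. In insects this small, preservation appears to count for more than tissue mass, possibly because a bigger body decays for longer before it dries. A 1 mg male can still give a good genome after a century or two.

The most useful change is to request males. Their single X, at half depth, costs you nothing in an autosomal scan.

Then estimate weak libraries as females × (1/3 to 1/2) + males × 0.1. A genome that stays weak contributes one allele per site, so a cautious chromosome count is 2 × flies − weak libraries. Your 24 females would give 36 to 40 chromosomes, whereas 24 males would give about 46, before missing sites. If you keep any females, hold most of your spare sequencing for them.

From there, proceed as follows.

1. Soak each whole fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Order paired 50 bp reads, since inserts will be about that long.
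2. Run the libraries shallowly and redistribute reads by insert length, mapped fraction and duplication.
3. After the main run, flag anything under 10× depth or 80% breadth. Top it up if unique molecules remain. If it is still weak, call the most frequent base and count one allele.
4. Verify sex from X depth divided by autosomal depth, which is about 1 for females and 0.5 for males.
5. Inspect variants found in only one fly. An A/T share well above that of your modern flies suggests deamination, so omit them from tests sensitive to rare alleles.

These rates are rough, and the male rate could reach a quarter. The evidence is thin and labs disagree, so compare autosomal quality between a few flies of each sex from one collection before committing the rest.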